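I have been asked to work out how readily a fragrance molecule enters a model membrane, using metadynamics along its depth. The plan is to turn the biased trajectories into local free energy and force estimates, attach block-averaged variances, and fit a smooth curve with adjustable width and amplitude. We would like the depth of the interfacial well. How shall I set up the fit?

Learning a Gaussian process kernel with fixed noise collapses the length scale in nonaarginine–bilayer umbrella sampling, multiplying the error about six times. Metadynamics may differ, so I should check, even with block averages. I will fit once with my variances fixed, then again with separate energy and force noise levels sampled alongside the kernel parameters, changing nothing else. I will compare the length scales and test both curves against a well-sampled weighted histogram profile. Unless the fits agree without collapse, fixed noise is out, and my default will be the inferred-noise curve.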